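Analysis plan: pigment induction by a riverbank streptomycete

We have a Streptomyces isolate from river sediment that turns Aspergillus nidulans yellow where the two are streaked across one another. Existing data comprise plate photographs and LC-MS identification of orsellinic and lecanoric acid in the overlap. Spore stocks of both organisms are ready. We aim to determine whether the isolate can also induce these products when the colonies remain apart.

The primary outcome will be colour in sparse mycelium before contact. We will not base the decision on uniform nutrient plates, since even minimal medium yields dense growth in which induction is hard to see. Extra biomass probably lowers the dose per cell, which could make a diffusible signal appear contact dependent.

1. The base agar will contain no added carbon or nitrogen. Its salts will be 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre.
2. Food will be supplied in two opposing 15 mm wells. One will hold Aspergillus minimal agar with 1% glucose, 10 mM nitrate and required supplements, and the other will hold M79 agar. Several spacings will be tried because no optimum is established.
3. Each plug will receive 1 µL of the appropriate spores, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium. Plates will be kept at 30°C for about seven days.
4. A positive score will require yellow in the thin growth facing the isolate, with none on the far side or on fungus-only plates. Those plates will address starvation pigment without our enriching the agar.
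5. To exclude buried hyphae bridging the gap, we will enclose the bacterium in dialysis tubing or substitute 10 µL of sterile-filtered seven-day supernatant on a small plate. Both should give weaker colour.
6. We will cut a grid of 1 cm squares across both colonies and extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Absorbance at 400 nm will be compared with LC-MS measurements of both acids by rank correlation.

Weak colour will trigger a repeat at lower fungal density before any negative conclusion. Support for the design is qualitative, comes from one pairing and does not separate density from nutrition, so Streptomyces rapamycinicus will serve as a positive control. A positive result will not establish signalling at a distance in sediment.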